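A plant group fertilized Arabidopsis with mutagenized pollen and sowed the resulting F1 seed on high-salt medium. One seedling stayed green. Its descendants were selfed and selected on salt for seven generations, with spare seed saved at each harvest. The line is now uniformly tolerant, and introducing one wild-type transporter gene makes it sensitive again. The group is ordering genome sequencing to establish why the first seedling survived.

Start with the pollen grain, which gave the seedling one copy of each induced mutation. Tolerance could reflect one dominant allele, or two recessive losses of function, a and b, that together weaken one pathway.

Suppose a/a is tolerant alone, whereas b/b kills the embryo. Salt selection fixes a, after which b offers no benefit. With n rounds of selfing, b/+ plants have relative abundance 1/2^n and +/+ plants have (1 − 1/2^n)/2. Carriers therefore make up 2/(2^n + 1) of fertile plants, or under 2% after seven rounds. Linkage and early selection can slow this decline. The eventual line breeds true and is rescued by one gene, yet lacks half the explanation.

It follows that the group should sequence plants from the first harvest alongside the parent. They should retain heterozygous variants, including those in essential genes, without requiring half the reads. Since the precedent is a single worm isolate, they should check by recreating a/+. If it matches the founder, stop. Otherwise, map candidates and compare many double and single heterozygotes at the original salt concentration.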